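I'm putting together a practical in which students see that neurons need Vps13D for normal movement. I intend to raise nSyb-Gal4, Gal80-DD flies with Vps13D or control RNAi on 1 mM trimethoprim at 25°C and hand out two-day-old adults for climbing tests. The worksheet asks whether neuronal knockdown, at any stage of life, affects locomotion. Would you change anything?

Go ahead at 25°C as planned. Gal80-DD represses nSyb-Gal4 only partly at that temperature, so Vps13D RNAi flies are impaired by the time they emerge. That misleads people who want to claim adult onset, and they need to rear on the drug at 18°C. Your worksheet asks about an effect at any stage, so developmental damage is a valid part of the answer. Raise both genotypes side by side, test them at two days old, and have the students attribute the climbing deficit to neuronal knockdown.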